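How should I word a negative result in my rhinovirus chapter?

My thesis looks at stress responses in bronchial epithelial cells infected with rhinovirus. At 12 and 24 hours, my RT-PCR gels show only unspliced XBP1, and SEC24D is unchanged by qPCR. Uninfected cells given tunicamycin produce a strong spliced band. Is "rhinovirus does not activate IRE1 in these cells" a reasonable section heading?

For now, write "XBP1 splicing was not induced, and IRE1 status is undetermined."

Your spliced band takes two enzymes to make: IRE1 cuts and RTCB ligates. An infected cell can lose RTCB and show no extra splicing even while phosphorylated IRE1 signals through TRAF2 to JNK. SEC24D simply follows spliced XBP1, and your tunicamycin lane only shows that uninfected cells can splice.

To settle the heading, repeat the infection and take RNA and protein at 1 hour, then at 4, 8 and 24, protecting the lysates with phosphatase inhibitors. Probe for IRE1 phospho-Ser724, total IRE1, RTCB, and phosphorylated and total JNK. Normalise phospho-IRE1 to total, then divide by the same quantity in mock cells from that hour. Knock down IRE1 with two separate siRNAs to confirm the band and see whether any JNK response disappears.

If phosphorylation consistently exceeds replicate noise, call IRE1 active and describe splicing in its own sentence. If both are flat and the controls work, "no detectable activation" is fair.

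This pattern is known from a Salmonella model, and other groups' findings are mixed. Let those blots tell you whether it applies to rhinovirus.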